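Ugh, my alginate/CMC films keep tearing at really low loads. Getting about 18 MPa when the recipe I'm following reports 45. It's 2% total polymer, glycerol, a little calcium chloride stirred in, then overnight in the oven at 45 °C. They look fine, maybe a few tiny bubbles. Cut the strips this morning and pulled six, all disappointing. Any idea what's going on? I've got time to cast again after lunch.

My best bet is that the strips weren't conditioned like the recipe's, if they went straight from oven to tester. Overdried film cracks early at small flaws, while damp or heavily plasticised film is simply weak.

Check this morning's curves and broken strips before casting. A steep rise and early snap points to dryness or flaws, so look for breaks starting at nicks, bubbles or the grips. Cut with a fresh blade in one stroke, and pad the grips with tape. Long, soft stretching points to moisture or too much glycerol. Check that you dosed it on polymer mass, typically 20 to 30%, or 0.4 to 0.6 g per 100 mL here. Recheck thickness and width too.

The other suspect is the calcium, which can form weak, lumpy patches when stirred in. Look for gel specks against the light.

After lunch, degas the solution under vacuum or by centrifuging, and cast half with very dilute calcium chloride added dropwise under fast stirring and half with none. Once dry, dip some calcium-free film in 2% calcium chloride for two minutes, rinse briefly and dry it clamped flat. That is your fallback, and usually gives stronger film.

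Condition everything, including today's leftovers, for 48 hours at about 50% humidity before testing. If the leftovers recover, your casting was fine.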